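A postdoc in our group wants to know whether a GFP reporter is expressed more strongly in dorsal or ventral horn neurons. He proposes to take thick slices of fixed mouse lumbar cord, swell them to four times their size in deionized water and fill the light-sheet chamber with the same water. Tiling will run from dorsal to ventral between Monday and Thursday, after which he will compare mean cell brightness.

The water is the part to change. GFP in expanded mouse cord fades over days of imaging in deionized water alone, so his ventral neurons would look weaker even if expression were equal. With EDTP (Quadrol), the signal appears to hold for the three to four days he needs. He should still be sparing with the laser, since bleaching does not stop entirely, and remeasure how far the gel expands with the additive. I recommend that he proceed with 1% EDTP by weight in both the swelling water and the chamber.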